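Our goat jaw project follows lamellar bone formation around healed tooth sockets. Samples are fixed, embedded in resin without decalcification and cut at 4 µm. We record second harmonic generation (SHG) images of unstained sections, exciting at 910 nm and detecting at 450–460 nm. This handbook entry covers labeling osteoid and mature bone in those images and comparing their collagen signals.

1. Capture both tissues in one frame and set the gain on the osteoid. Expect deep, unmineralized osteoid to outshine mature bone despite having far fewer fibrils. Its collagen molecules appear to be ordered already, and mineral may weaken the bone's signal. Calling the brightest region mature bone would swap the labels.

2. Map mineral on that very section with backscattered electrons. The bright band is only about 8 µm wide, so even the next section can mislead you.

3. Register the images on osteocyte lacunae. Outer edges are unreliable because osteoid can be invisible in backscatter.

4. Provisionally label the bordering band with SHG but little or no mineral as deep osteoid. Check between crossed polarizers for birefringence continuous with the lamellae, which superficial osteoid lacks.

5. Calculate (osteoid − background)/(bone − background) from neighboring regions with similar lamellar orientation, since orientation also affects brightness. Keep the partly mineralized transition separate.

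6. Confirm that the ratio exceeds one in each goat, because evidence for this ordering is limited. Exclude woven bone, where it may not hold.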